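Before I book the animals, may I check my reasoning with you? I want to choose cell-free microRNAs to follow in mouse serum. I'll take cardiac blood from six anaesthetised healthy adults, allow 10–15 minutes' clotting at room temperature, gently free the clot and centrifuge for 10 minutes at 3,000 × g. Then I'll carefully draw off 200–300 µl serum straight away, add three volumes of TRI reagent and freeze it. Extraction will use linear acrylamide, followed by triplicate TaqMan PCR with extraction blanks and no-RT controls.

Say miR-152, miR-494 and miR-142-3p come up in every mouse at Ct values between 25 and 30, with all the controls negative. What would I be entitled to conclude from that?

You could conclude that all three microRNAs are consistently detectable in serum from healthy adult mice, and are reasonable candidates to follow. Ct values of 25–30 are comfortably within the working range, while negative blanks and no-RT controls argue against reagent contamination and amplification from DNA.

I do pause over white cells, since miR-142-3p is abundant in them. But for those to account for your result, appreciable numbers would have to burst or end up in the sample. Ten to fifteen minutes of clotting with gentle handling gives little opportunity for lysis. Intact cells will be trapped in the clot or pelleted at 3,000 × g, and you're carefully removing the serum before freezing it or adding TRI reagent. So I wouldn't expect cell debris to explain three signals in all six mice. A microRNA that blood cells released into the circulation still counts as cell-free, and you aren't claiming a tissue of origin.

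I'd book the animals, and use the same clotting time and spin for your later samples.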